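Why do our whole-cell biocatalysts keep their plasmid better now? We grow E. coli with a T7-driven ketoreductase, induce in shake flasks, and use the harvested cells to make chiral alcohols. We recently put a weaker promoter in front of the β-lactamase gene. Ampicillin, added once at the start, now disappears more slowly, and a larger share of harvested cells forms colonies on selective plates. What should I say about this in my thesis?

You have two findings, and you should report them separately until you have grown both constructs without ampicillin. It is natural to say that the surviving drug suppresses cells that lose the plasmid. However, your carriers also make less β-lactamase now, and that lighter burden is the better starting hypothesis, however costly the ketoreductase seems by comparison.

When marker translation is weakened in induced T7 cultures, retention can improve just as much with no antibiotic. A weaker promoter plausibly acts the same way, but that is not established. Here is how to check yours.

Set up old and new constructs in four treatments each: ampicillin plus inducer, ampicillin alone, inducer alone, and neither. Replicate them all. Inducer alone is the decisive treatment, because there is no drug for the new construct to preserve.

Withdraw cells at induction, every two or three hours, and the next day. Both flasks may eventually fill with plasmid-free cells, so the earlier points are essential.

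Spread each sample on selective and plain agar, and divide the first count by the second. Pick a dose that stops untransformed cells while letting both constructs plate fully. Try 20 µg/mL if 100 proves too harsh for the weak promoter.

Now work out new minus old retention for each induced treatment. If the improvement is about equal with and without ampicillin, longer selection doesn't account for it. If it dwindles without ampicillin, you have support for selection.

Finally, assay the broth over time to see when the drug drops below your host's minimum inhibitory concentration. Half-life extrapolations are unreliable here, and you may find that most of induction happens after that point.

If the improvement holds, write that it is independent of selection and probably reflects reduced marker burden. Measure catalytic activity before claiming a better catalyst, and don't extend the conclusion to stable or replenished antibiotics, where selection may still govern retention.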